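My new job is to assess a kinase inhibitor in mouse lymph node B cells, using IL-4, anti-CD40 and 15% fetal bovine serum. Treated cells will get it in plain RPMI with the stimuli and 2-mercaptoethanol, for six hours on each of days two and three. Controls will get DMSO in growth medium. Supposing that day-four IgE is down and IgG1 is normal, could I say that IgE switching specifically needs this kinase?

One arm spends twelve hours on a much shorter ingredient list. Keeping the things I think of as driving a response doesn't guarantee that I've kept everything sustaining it, and poorly supplied cells look less capable than they are. I'm reminded of yeast evolved in pulping liquor with only cheap minerals. They can leave the sugar xylose unused, probably because poor nutrition halts growth before its use is ever selected.

My unexamined supply is serum. Any cost of removing it falls wholly on the treated arm, so I could assign the kinase a role that it doesn't have.

Wouldn't normal IgG1 clear the medium? No, and I couldn't have deduced why. Serum's glucocorticoids favour IgE switching in particular, so two six-hour withdrawals give exactly this pattern without any inhibitor.

I'll put the DMSO controls through the same withdrawals and add 100 ng/mL corticosterone to both arms during each one, which restores IgE and keeps the medium free of serum protein. Equally washed wells in continuous serum will tell me whether that dose needs adjusting. Because the kinase might carry the steroid's own contribution, I'll also compare drug with vehicle in steroid-free wells.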